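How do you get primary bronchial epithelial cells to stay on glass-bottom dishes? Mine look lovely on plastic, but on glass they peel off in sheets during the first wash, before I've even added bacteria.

Coat the glass with collagen, since primary bronchial cells grip bare glass much less well than tissue culture plastic. I'd use human placental collagen IV at about 50 µg/mL, covering the glass overnight, then rinse with PBS before seeding. Collagen I at 50 µg/mL for one to two hours is a cheaper option that often works.

If they still lift, or you already coat, work through these:

1. Make the wash gentler. Use warm medium or HBSS with calcium and magnesium, since plain PBS weakens attachment. Pipette by hand against the plastic rim and leave a little liquid over the glass, because vacuum aspiration can catch an edge and peel the whole sheet.

2. Use them less confluent. Peeling in sheets suggests that the cells hold each other more tightly than the surface. Aim for 70 to 80% confluence after two to three days. If you need a full monolayer, use it as soon as it closes, and keep any switch to high calcium or serum as short as the experiment allows.

3. Strengthen the coating. Try 30 µg/mL collagen I with 10 µg/mL fibronectin and 10 µg/mL BSA in basal medium for at least two hours at 37°C. If it beads up, plasma treat the glass just before coating.

4. Check the cells. Stay around passages two to four, trypsinize briefly, and neutralize and spin out the trypsin, since serum-free medium won't inactivate it.

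The quickest test is to seed two dishes each with collagen IV and the fibronectin mixture, then mock wash one at 70% and the other at confluence. Seed into just the glass recess and let the cells attach for a couple of hours before topping up, so they don't end up on the surrounding plastic.

If glass remains troublesome, switch to tissue culture treated polymer coverslip dishes, such as ibidi's ibiTreat, with the same coating. They suit most fluorescence imaging, though you should check that your immersion oil is compatible.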